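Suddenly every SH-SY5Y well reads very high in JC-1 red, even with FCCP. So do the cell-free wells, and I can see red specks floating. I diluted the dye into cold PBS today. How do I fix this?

The JC-1 has almost certainly precipitated in the cold PBS. It dissolves poorly in salt solutions, and the particles fluoresce red regardless of mitochondrial potential, which explains the specks, the cell-free signal and the failed FCCP control. Discard that working solution and today's readings.

For the next plate:

- Bring the DMSO stock fully to room temperature and vortex until no crystals remain.
- Add it to medium or HBSS at 37 °C while vortexing, aiming for about 2 µM. Use serum-free, phenol red-free medium if your cells tolerate it. If you have a kit, follow its mixing order, as some require dilution in water before the concentrated buffer.
- Make it just before use and protect it from light. If a few specks remain, spin at about 13,000 g for two minutes and use the supernatant for all wells.
- Stain for 20 to 30 minutes at 37 °C, wash twice with warm buffer and read promptly. Pipette against the wall, because SH-SY5Y cells lift easily.

Before committing a full plate, try a cell-free well, a vehicle well and one with about 10 µM FCCP. The cell-free well should be free of specks and near background after washing, and FCCP should clearly lower red/green. Keep FCCP in the final buffer, since its effect can wash out.

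If specks appear even in warm solution, look at a drop of the stock under the microscope. Crystals that won't redissolve usually mean the DMSO has taken up water, so make fresh stock in anhydrous DMSO and freeze single-use aliquots. If the problem persists, 20 to 50 nM TMRM avoids aggregation altogether.

I wouldn't try to rescue today's plate for data, because the particles stick to cells and plastic and vary too much between wells to subtract.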